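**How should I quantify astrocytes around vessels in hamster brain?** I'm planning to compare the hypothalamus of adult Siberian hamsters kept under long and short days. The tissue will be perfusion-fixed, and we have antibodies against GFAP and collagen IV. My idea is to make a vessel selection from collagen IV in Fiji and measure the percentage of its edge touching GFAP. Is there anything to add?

Add an endothelial stain before trusting that selection. In adult rats, perfusion-fixed cortex very often contains GFAP-heavy vessel segments with barely any collagen IV labeling, or none, even when pepsin is used. Fiji would leave such segments out. This is unproven for hamster hypothalamus, but checking for it is the place to start.

Take a few sections from each photoperiod and triple-label them, using an endothelial marker that still traces whole vessels after retrieval. Make z-stacks, sort the segments into GFAP-rich and GFAP-poor, and compare their collagen-negative proportions at similar depths and widths.

If collagen drops out, your first option is to make the selection from an independent label. Show that it has no breaks in hamsters and doesn't degrade GFAP relative to ordinary fixation. Two popular choices disappoint in mice: injected tomato lectin can leave about 40% of vessel area unlabeled, and fluorescent gelatin perfusion gives uneven staining with less GFAP-positive area.

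With just your two antibodies, stick to description and flag any gaps in the captions. Since you want percentages, order the endothelial antibody.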